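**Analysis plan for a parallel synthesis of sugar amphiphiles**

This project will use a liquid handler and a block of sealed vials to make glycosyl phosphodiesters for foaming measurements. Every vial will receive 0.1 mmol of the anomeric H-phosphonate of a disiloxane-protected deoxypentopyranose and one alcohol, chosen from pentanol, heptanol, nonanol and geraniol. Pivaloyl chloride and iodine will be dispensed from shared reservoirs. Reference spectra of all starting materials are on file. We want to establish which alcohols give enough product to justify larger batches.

Replace pyridine with 2,6-lutidine in every vial, rinse line and reservoir, including the iodine stock. Pyridine, the conventional solvent, can displace activated phosphorus from a reactive anomeric centre during either reaction. The resulting N-glycosyl pyridinium salt would drain sugar from the whole block and could make useful alcohols look unsuitable. Lutidine's methyl groups impede this attack.

**Preparation.** The sugar salt will be co-evaporated with toluene and held under vacuum overnight. Each portion will be stirred for ten minutes with 1 mL of dry lutidine and 0.5 mmol of alcohol.

**Coupling.** Pivaloyl chloride will be added dropwise at room temperature, using 0.45 mmol for the alkanols and 0.25 mmol for geraniol, since allylic alcohols can give more pivaloyl by-products.

**Endpoint.** We will reserve about 22 hours and sample for ³¹P NMR. No vial will be scored as a failure on an early reading. Each will advance when complete, because further standing opens the disiloxane.

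**Oxidation.** Vials will be cooled to 0 °C and stirred for one hour with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water.

**Isolation.** After a quench with thiosulfate in triethylammonium bicarbonate buffer, chloroform extracts will be purified on silica using 0–10% methanol in chloroform with 1% triethylamine. A final buffer wash will provide the triethylammonium salts.

**Assignment.** A product must show a phosphorus signal near −2 ppm in CDCl₃ and an anomeric proton coupled to phosphorus by 6–7.5 Hz. Signals near −5 and −9 ppm will be recorded as pivaloyl phosphonate and pivaloyl phosphate, respectively. Yields will be based on isolated material.

**Interpretation.** About 40% will count as normal for an alkanol, and geraniol may give nearer a quarter. These expectations derive from a single protected sugar, and the benefit of lutidine has not been measured, so one vial will be taken through before the block is filled.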